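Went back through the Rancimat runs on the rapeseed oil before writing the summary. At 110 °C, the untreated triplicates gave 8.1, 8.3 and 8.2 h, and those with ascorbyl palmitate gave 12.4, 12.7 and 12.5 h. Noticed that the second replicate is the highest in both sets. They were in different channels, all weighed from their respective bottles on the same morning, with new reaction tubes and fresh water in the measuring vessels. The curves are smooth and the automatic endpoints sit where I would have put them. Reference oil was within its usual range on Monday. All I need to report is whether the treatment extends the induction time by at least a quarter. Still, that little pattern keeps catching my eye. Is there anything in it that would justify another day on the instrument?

No, there's nothing here that needs another day. With three replicates per set, the same position comes highest in both one time in three by chance. Mine lead by only 0.1 and 0.2 h, which is ordinary Rancimat scatter, and the channels, curves and reference oil give me no reason for doubt.

The means are 8.2 and 12.5 h, an extension of about 53%. Even my lowest treated result against my highest untreated one gives 49%, about double what I need.

I'll write: "Ascorbyl palmitate increased the induction time of rapeseed oil at 110 °C from 8.2 ± 0.1 h to 12.5 ± 0.2 h (mean ± SD, n = 3), an extension of about 53%, exceeding the 25% criterion."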